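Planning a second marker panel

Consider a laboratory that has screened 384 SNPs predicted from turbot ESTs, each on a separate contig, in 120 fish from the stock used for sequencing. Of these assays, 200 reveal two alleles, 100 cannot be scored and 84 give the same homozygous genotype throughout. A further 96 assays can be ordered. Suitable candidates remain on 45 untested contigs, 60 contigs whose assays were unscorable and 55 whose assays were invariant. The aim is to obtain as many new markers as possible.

The laboratory should fill all 96 places from the untested and unscorable groups, moving away from any failed oligo sites. Invariant contigs look safer because their assays worked, but their remaining predictions may rest on the same misleading reads. Technical failure seldom extends to another site. Where a fresh or previously failed contig costs about two assays per usable marker, an invariant one costs about three. Support for these figures is limited, so each group's yield should be checked by multiplying its assay success rate by the polymorphic fraction of its working assays.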